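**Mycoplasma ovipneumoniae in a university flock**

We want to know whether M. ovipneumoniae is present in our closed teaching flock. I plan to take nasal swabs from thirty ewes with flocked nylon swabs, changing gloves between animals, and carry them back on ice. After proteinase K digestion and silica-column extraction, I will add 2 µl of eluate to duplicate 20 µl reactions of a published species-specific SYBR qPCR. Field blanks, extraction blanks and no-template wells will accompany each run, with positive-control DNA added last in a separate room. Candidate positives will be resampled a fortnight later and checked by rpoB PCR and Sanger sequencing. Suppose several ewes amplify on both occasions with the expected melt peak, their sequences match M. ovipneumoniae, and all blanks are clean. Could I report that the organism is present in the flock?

SYBR fluorescence comes from any double-stranded DNA, so amplification alone could reflect primer dimers or another nasal organism. Sheep carry other mycoplasmas, including M. arginini and M. conjunctivae, and a related product might have a similar melting temperature. Your confirmation does not depend on that peak, however. Sequencing rpoB examines a separate target with good discrimination between species, and a cross-reacting relative should yield its own sequence or a mixed trace rather than a match to M. ovipneumoniae.

Contamination is the other way to obtain a convincing sequence from an uninfected flock. Carryover of the screening amplicon would not supply the rpoB template. Genomic positive-control DNA could supply both targets, but it is added last in a separate room, and it would have to reach the same ewes' samples on two occasions while sparing every field, extraction and no-template blank. That is very unlikely. Transfer between animals during swabbing is limited by glove changes, and would in any case require the organism to be in the flock already.

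PCR also detects dead cells, so you might wonder about residual or inhaled DNA. This organism depends on its host and survives poorly outside it, making repeated detection in several ewes of a closed flock hard to explain without carriage. Closure does not make the result implausible, because healthy adults can maintain infection for long periods. Inhibitors, intermittent shedding and the small template volume could hide carriers, but those would weaken a negative result or a prevalence estimate. They would not create the sequence-confirmed positives you describe.

Yes, with those results you could report that M. ovipneumoniae is present in the flock, detected by qPCR and confirmed by rpoB sequencing on repeat sampling. I am highly confident that the risk of a false finding would be small. Your claim concerns presence rather than prevalence or the cause of any disease, and the evidence fits it, so go ahead as planned.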